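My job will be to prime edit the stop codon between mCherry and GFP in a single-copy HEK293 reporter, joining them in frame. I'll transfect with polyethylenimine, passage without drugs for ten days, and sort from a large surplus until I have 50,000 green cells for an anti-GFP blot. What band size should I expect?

Treated cells will be growing alongside less affected ones, which lets any handicap thin their ranks. Yeast marked by a mobile genetic element become scarcer on regrowth, probably because its activity is costly. My edited fraction will likely slip after about 72 hours too, probably because the best-transfected cells suffer the most toxicity.

But that misleads only when the answer depends on how common edited cells are. I'm collecting a fixed number, with cells to spare, and asking how long their protein is. Being outgrown can't change a reading frame. Each partner is about 27 kDa, so I'll keep the reagent and schedule, and look for a band near 55 kDa.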